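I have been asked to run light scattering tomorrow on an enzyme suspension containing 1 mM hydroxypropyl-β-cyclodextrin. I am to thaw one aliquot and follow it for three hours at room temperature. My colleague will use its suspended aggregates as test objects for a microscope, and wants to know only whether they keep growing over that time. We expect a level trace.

First I need to start recording promptly after thawing, and follow both intensity and radius for the full three hours. Change over that window is the whole question, so I should also match the temperature of the microscope room.

The additive did make me pause. A level trace misleads when someone takes it as evidence that protein survived freezing. Glutamate dehydrogenase in phosphate can be almost entirely precipitated at 1 mM of this cyclodextrin, with a flat trace because its aggregates have finished growing. It needs 75 mM, even though submillimolar doses help some proteins. If I were choosing a protectant, I would centrifuge and compare the supernatant's absorbance at 280 nm with a never-frozen control.

But my colleague is asking only about growth of the particles in suspension, which is just what scattering follows. However much soluble enzyme was lost earlier, the answer stays the same.

I will run the ordinary time course. If intensity and radius hold steady, I will report no detectable growth over three hours.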